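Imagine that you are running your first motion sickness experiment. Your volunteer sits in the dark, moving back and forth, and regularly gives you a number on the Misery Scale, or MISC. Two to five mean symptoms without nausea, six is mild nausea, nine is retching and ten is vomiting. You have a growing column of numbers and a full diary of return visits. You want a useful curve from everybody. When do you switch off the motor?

Six sounds sensible, because you seem to have three steps in hand. But those steps tell you nothing about time. A person can hover for ages, reach six, and be retching before half a minute has passed. Bring people back for several sessions, and you should expect something like a quarter of them to retch or vomit that quickly at least once.

So begin with a decision. Can you accept vomiting? If you cannot, switch off the first time you hear five or more, or four if you will trade data for caution. Nobody has established that either prevents it. And tell people to interrupt you whenever anything changes.

If you do go to six, multiply your head count by the risk. For one session each, use 6–25%, so sixty volunteers means about four to fifteen cases. Your consent sheet and your cleaning cupboard should both assume fifteen. Don't count on people staying below the threshold, either. Most get there within an hour at one metre per second squared, and nearly all do with stronger motion.

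Could a forecast buy you more time? Never use one that way. The usual models, with their fast and slow pathways, always flatten out, whatever your volunteer is about to do. Fit each person's ratings against time as MISC = a·t^b. When b exceeds one, symptoms are accelerating and those forecasts are at their worst. When it doesn't, you still have no assurance.

Happily, early symptoms are informative. For a steady climb, divide the last rating by the minutes of exposure. A model fitted up to three already gives a fair indication of susceptibility, although two is too early.

Lastly, try your rule out, because these rough figures rest on little evidence, mainly from susceptible young men. Gentle driving, visual motion or other populations may behave differently. Keep recording with the motor off, count cases for people and for sessions, and stop earlier if you need to. And if nobody is sick? Divide three by the number of people. With ten volunteers, the true risk could still be about 30%.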